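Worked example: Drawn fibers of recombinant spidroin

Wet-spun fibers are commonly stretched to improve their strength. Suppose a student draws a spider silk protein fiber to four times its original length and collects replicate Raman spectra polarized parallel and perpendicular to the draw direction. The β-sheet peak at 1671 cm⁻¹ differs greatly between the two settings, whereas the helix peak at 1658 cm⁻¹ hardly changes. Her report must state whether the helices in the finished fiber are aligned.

Measure the polarization at 1266, 1241 and 1416 cm⁻¹ as well, and describe the helices as random only if these bands are also isotropic within small uncertainties.

To do so, fit the paired spectra over 1150–1750 cm⁻¹ on a common intensity scale, allowing only peak heights to differ between them. Express each band as P = (I∥ − I⊥)/(I∥ + I⊥), with errors from replicates and about 15 refits from perturbed starting values.

The extra bands are needed because two structures share the 1658 cm⁻¹ peak. In theory, an axial α-helix gives P of about +0.7 there, and an axial 3₁-helix about −0.7. Similar contributions therefore average to zero despite perfect alignment. Amide III reaches zero at a different composition and can expose the hidden order.

If the student finds both 1266 and 1416 cm⁻¹ distinctly polarized, she should infer oriented helices, probably a mixture. Polarization at 1241 cm⁻¹ alone is inconclusive because β-sheets scatter there too. How often silks show this cancellation is not established, so she could check the orientation with polarized infrared near 1265 cm⁻¹.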